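In cotton rats given a low dose of an Ad26 prefusion F vaccine based on RSV A2, challenge with A2 almost never leaves culturable lung virus in seropositive animals. Challenge with RSV B Wash 18537 often does, provided the vaccine dose is at the edge of seroconversion. Animals with both antibodies and lung infection are considered the most informative for assessing enhanced respiratory disease. The obvious way to get them is to raise the A2 inoculum, but even a tenfold increase from 10⁵ pfu yields almost none, and it tends to increase alveolitis in vaccinated and control animals alike.

Antigenic mismatch is the likely explanation for the strain difference, although B Wash could simply grow better in the lung. The following recipe works either way, so use it by default.

1. Vaccinate once intramuscularly with 2×10⁵ to 6×10⁵ viral particles, favoring the lower dose, which increases breakthrough. At 10⁶ particles and above, seropositive animals rarely have culturable lung virus even with B Wash.
2. Measure antibodies at week 7, then challenge intranasally with 10⁵ pfu of B Wash 18537.
3. Collect lungs five days later for plaque assay and histology. Expect about half the animals at the lower dose, and a fifth at the higher, to have both antibodies and culturable virus. Size groups accordingly.
4. One workable analysis compares seronegative infected, seropositive infected and seropositive protected animals separately against mock-vaccinated, previously infected and formalin-inactivated RSV controls.

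Enhanced disease reportedly can occur without culturable lung virus, so a safety assessment should still score protected animals and cover a wide dose range.

If you must keep A2, add lung NS1 RT-qPCR normalized to beta-actin. Call positives above the geometric mean of naive, uninfected animals plus 10 standard deviations. This detects viral RNA in many plaque-negative animals, but does not establish infectious virus.

Lung breakthrough in seropositive animals after standard A2 challenge is also rare in BALB/c mice. The recipe is unproven in mice, in infant animals and with other strains or vaccines, so pilot it before relying on it there.

To check your own setup, give one group a dose from a single vaccine lot that seroconverts most but not all animals. Randomize them to 10⁵ pfu of the matched strain or B Wash, with mock-vaccinated controls to confirm infection. If the matched strain often leaves culturable lung virus in seropositive animals, keep it. If only B Wash does, adopt it and size your main experiment from that fraction.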